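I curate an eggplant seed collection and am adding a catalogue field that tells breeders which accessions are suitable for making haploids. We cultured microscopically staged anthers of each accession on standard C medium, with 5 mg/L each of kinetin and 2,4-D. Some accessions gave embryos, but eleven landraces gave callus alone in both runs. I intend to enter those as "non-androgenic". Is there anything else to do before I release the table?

That label would present a response to one medium as a fixed property of the landrace, and breeders might discard usable parents. Your second run only confirmed what happens on C. An eggplant genotype can make nothing but callus there and still produce embryos directly on a different induction medium.

For now, write "callus only on C medium". Then retest all eleven at the vacuolate microspore stage on 2.2 g/L MS with vitamins plus 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, with C alongside. Allow three sets of 15 anthers per accession and medium. Both groups need a day of bud chilling at 4 °C, eight days of darkness at 35 °C after plating, and then 25 °C with 16 hours of diffuse light daily.

Embryos may be evident in a month. Publish separate embryo and callus frequencies for each medium, after checking regenerants with flow cytometry and donor-heterozygous markers. Success is uncertain, as the recipe's record rests on a few related backcross genotypes. Accessions already productive on C need no change.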